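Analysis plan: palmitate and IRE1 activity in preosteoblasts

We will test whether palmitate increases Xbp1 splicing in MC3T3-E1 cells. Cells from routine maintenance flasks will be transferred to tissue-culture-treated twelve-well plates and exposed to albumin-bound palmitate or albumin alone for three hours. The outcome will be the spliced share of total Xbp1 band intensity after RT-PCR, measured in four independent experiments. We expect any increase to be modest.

Exposure will begin at least 24 hours after seeding, and only subconfluent wells meeting this criterion will be analysed. Replating alone induces substantial splicing in these cells, peaking around six hours and resolving by 24 hours, so same-day exposure could conceal a modest effect. Trypsin-free dissociation is no substitute, because the response follows spreading. We will compare palmitate with albumin controls harvested simultaneously and report both spliced fractions. If controls exceed a subconfluent culture undisturbed for about 48 hours, we will repeat the experiment with longer recovery.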